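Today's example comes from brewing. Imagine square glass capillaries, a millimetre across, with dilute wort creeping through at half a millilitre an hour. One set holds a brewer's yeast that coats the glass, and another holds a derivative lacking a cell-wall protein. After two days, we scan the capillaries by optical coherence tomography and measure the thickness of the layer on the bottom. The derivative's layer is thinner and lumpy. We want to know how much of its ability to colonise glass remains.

Now, what does the scanner see? It sees anything that scatters light, whether stuck down or merely lying there. Yeast sinks, and this creeping flow may never shift it. So a strain that can hardly stick at all could show a respectable layer. Scan twenty more capillaries and you will measure the same sediment more precisely.

We have to push on that layer. Take spare capillaries of the parent and turn up the flow in stages. Find the rate and duration at which cells stop drifting past and thickness holds steady, with no sheets ripping off. Then flush every experimental capillary exactly that way, with the same wort at the same temperature. Scan the same spots before and after, and compare the strains by the thickness retained. Finally, slow the flow and check the remaining lumps under a microscope with a yeast viability stain.

I cannot tell you how much will leave, because the evidence is qualitative. Your two scans will show you. Keep both, as a flush can also strip genuine but delicate biofilm.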